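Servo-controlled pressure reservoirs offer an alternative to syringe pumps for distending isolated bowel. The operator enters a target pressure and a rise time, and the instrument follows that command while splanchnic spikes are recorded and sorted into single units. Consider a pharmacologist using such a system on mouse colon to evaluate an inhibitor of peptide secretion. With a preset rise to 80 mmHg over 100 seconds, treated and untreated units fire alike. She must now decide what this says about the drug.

It says little, because substance P contributes undetectably to such short stimuli, however precisely they are delivered. She should program two slow reference ramps to 40 mmHg, apply treatment, and then rise to 120 mmHg over about 10 minutes. Under prolonged, intense distension, roughly a third of the overall response depends on the peptide. Firing above rest is expressed as a percentage of the second reference's peak increase and compared with separate vehicle preparations. Because supporting evidence is sparse, she should confirm that an NK1 antagonist reduces this response on her instrument.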